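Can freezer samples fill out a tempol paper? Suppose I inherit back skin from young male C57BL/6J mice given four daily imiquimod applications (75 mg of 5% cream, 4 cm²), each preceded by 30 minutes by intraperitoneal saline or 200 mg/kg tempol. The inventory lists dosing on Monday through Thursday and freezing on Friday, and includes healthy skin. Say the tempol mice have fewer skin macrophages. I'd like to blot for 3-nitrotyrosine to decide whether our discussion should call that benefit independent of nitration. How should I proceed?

Friday's skin cannot settle that. On this schedule, tempol reduces the 3-nitrotyrosine blot signal within 30 minutes, and the reduction has disappeared by 24 hours, even though daily injections reduce macrophage influx. Equal tempol and saline lanes are what you should expect from your freezer box. They would give you no grounds for calling the benefit independent of nitration, and loading more protein will not recover an earlier dip.

The banked tissue is good for showing the rise with disease and where the marker stands a day after dosing. To see tempol's effect, you need a new collection.

1. Repeat the regimen with diseased tempol and diseased saline groups, plus healthy mice.
2. Take skin about 30 minutes after Thursday's injection. This is the change that matters most. Space the injections to match your dissection pace, keep time since cream the same across groups, and snap-freeze each piece straight away.
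3. Make homogenates in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS, adding protease and phosphatase inhibitors.
4. Separate 50 µg per sample, transfer to PVDF and block with 5% skimmed milk.
5. Incubate overnight at 4°C in clone 39B6 diluted 1:500, follow with anti-mouse IgG diluted 1:2000, and image the chemiluminescence.
6. Normalize the entire lane to GAPDH. Compare new tempol samples with new saline samples, and banked with banked.

An early fall might reflect less peroxynitrite-driven nitration, but that has not been demonstrated, so describe it as lower blot signal at 30 minutes.

If new animals are out of reach, label the banked blot as skin taken a day after the final dose, report the macrophage finding on its own merits, and leave the independence claim out of your discussion.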